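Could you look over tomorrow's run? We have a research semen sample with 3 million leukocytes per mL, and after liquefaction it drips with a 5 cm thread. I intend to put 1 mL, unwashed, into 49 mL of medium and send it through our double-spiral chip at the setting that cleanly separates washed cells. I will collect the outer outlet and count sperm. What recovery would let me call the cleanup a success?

No recovery figure can establish that. A 5 cm thread indicates high viscosity, and despite your dilution, most leukocyte-sized particles may exit outward alongside normally focused sperm. Leftover gel may be crowding them off the inner wall, although that is unconfirmed.

Plan on four passes at your existing setting, reloading the outer fraction and throwing away the inner one each time. The first one or two mainly condition the fluid, and the real cleanup follows, so don't give up after a bad start.

Rehearse on an aliquot containing fluorescent 10-µm and 6-µm beads, which stand in for leukocytes and sperm. Count beads and sperm every round, and look for the 10-µm stream moving back inward. Multiply the separately measured retained fractions to get overall carryover, and finish when it meets your target. If the stream stays outward, use more diluent or wash first.

Your 50 mL will shrink to about 3 mL, so make sure the system's dead volume is smaller. Because this advice rests on limited bead evidence, stain the product for leukocytes too.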